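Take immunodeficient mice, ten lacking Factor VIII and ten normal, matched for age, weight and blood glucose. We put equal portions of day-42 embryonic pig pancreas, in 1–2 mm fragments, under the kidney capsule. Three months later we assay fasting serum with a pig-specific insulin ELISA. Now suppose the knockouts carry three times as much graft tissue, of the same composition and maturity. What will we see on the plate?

A pig-specific ELISA separates the graft's insulin from that of the mouse's own pancreas. The fasting concentration then depends on the number of pig beta cells, the secretion rate per cell and the rate of clearance. With composition and maturity equal, three times the tissue means about three times the beta cells.

The main concern is that secretion per cell might differ between hosts. Insulin is regulated, and if the grafts were the only source, a larger one would lower glucose and throttle its own output, leaving similar concentrations in both groups. To erase the difference, each cell in the knockouts would have to secrete a third as much. These mice, however, keep their own pancreas and start with matched glucose. A graft grown from small fetal fragments adds to an existing supply, and the mouse's beta cells can offset it by secreting less, a change this assay does not see. Pig cells in both groups should therefore experience similar glucose and secrete at similar rates. A large graft could pull fasting glucose down somewhat, because pig islets defend a lower level than mouse islets, but this is more likely to trim the ratio than abolish it. A glucose reading at the final bleed would reveal it.

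Factor VIII deficiency might also affect the sample, since the blood clots slowly. However, insulin is not appreciably consumed in clotting, and the deficiency gives no reason to expect different hepatic or renal clearance. Provided the serum is cleanly separated and not haemolysed, this effect should be small beside a threefold difference.

The knockout wells should therefore give clearly more signal, corresponding to roughly three times the pig insulin concentration when read from the standard curve, perhaps a little less. Serum from ungrafted mice should read near blank.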